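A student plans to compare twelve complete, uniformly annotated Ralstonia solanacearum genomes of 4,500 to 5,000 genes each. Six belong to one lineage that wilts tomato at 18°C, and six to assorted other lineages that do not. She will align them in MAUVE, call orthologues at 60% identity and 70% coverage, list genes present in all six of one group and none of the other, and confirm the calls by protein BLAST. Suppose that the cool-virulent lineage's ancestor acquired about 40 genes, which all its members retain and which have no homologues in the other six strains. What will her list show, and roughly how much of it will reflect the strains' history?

I start with what the list responds to: whether a recognisable coding sequence is present in each genome. The 40 acquired genes are in all six cool-virulent strains and have no homologues in the rest, so they should pass easily. Could something hide them or imitate them? MAUVE uses genomic position, so a relocated or duplicated gene might be missed, and a diverged gene might fall below the cutoffs and look absent. But complete genomes and uniform annotation remove most false absences, and protein BLAST should expose the remaining ones. I would expect only a few miscalls.

Next I wonder whether screening thousands of genes would give a similar list for any six-against-six split. Most genes are shared by all strains or confined to a few, and these cannot qualify. Even a gene scattered independently with a 50% chance per strain matches her split, in either direction, only 2 times in 4,096. A few thousand such genes would give roughly one or two hits, and that frequency is the most favourable for chance matches. To rival 40, she would need about 80,000. Real genes travel in blocks, so an occasional island could inflate a split, but splits cutting across lineages should usually give few or none.

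What would I see if none of the acquired genes affected cool virulence? I would see the same list, because the trait and the lineage coincide. That limits any claim about function, but leaves the historical signal intact.

So I expect her list to contain essentially all 40 genes, plus any other lineage-specific gains and, in the opposite direction, genes that the lineage lost and the other six kept. Nearly all of it should reflect real shared history, with perhaps zero to a few chance matches. These are lineage-specific genes and reasonable candidates, although the comparison cannot say which, if any, contribute to wilting at 18°C.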